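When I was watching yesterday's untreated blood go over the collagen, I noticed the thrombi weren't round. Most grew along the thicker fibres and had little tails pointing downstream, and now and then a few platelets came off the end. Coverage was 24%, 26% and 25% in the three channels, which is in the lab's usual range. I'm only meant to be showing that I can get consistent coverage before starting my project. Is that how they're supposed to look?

Yes, that's how they're supposed to look. Platelets attach to the collagen fibres, and the thicker ones tend to capture and activate more of them, so thrombi follow the fibres rather than forming round mounds. The flow then draws their growth downstream, giving the little tails. The outermost platelets are only weakly activated and loosely held, so it's normal to see a few come off the end now and then.

Coverage of 24%, 26% and 25% is tight agreement, and it's in your lab's usual range, so I wouldn't change anything. If all three channels came from one blood sample, you've shown that you're consistent within a day. Unless your supervisor only wanted that, repeat it on two or three more days with different donors. Expect a wider spread between donors than between channels. That is ordinary biology, and it's why treated samples in your project will each need a control from the same donor.

For those repeats, keep doing what you did yesterday, and write it down while it's fresh. The useful details are the collagen lot and coating time, the time from draw to perfusion, the flow rate and the moment at which you took the images. Image at the same preset positions in each channel, away from the inlet and side walls, since coverage varies along the channel and it's easy to favour attractive fields. Keep the exposure and thresholding method the same too, and occasionally overlay the mask on the original image to see that it follows the thrombi.

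Save a few of yesterday's images, and a video if you recorded one, with the flow direction marked. They'll be a handy reference once you start using inhibitors, because some treatments make thrombi flatter or shed more without changing coverage much. Then take those images and your three numbers to your supervisor, as this is a good result.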